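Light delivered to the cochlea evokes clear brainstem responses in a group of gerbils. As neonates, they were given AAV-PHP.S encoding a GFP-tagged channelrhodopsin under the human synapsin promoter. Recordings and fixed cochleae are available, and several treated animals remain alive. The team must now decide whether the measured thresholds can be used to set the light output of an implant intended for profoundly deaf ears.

The thresholds transfer only if light excites the neurons directly. This vector can also place opsin in most inner hair cells, which a deaf ear may lack, so first establish where the opsin is. Neither the promoter nor the handful of hair cells in a thin mid-modiolar section can answer that.

Section the decalcified cochleae at 220 µm, perpendicular to the modiolus, to expose lengths of hair cell row together with their ganglion. Label GFP, calretinin and parvalbumin, clear the tissue, and image every turn confocally. Count expressing and total cells of both types, taking the non-neural background mean plus two standard deviations as the hair cell threshold.

If hair cells are positive, ablate them with kanamycin in some treated ears and confirm the loss histologically. Compare optical thresholds, amplitudes and latencies with those of ears that retain them. Similar thresholds and amplitudes point to neurons as the main source. That outcome is plausible, although latencies may be longer with labelled hair cells, but the evidence is sparse and concerns adult delivery. Base the implant specification on the ablated ears.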